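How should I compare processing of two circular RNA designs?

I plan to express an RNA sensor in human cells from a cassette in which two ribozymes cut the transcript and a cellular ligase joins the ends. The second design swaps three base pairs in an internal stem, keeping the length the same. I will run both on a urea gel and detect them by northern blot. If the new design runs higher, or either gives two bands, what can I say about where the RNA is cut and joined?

Best answer: You need the junction sequences to say anything about that. In one aptamer-tagged fly leucine tRNA reporter, a helix extension slows the intron circle without changing its junction, and samples giving one junction sequence run as doublets. The causes are unknown, and neither effect is established for circles like yours, so check directly.

Predict both circles, assuming unchanged cuts. Reverse transcribe each RNA and amplify across the junction with outward-facing primers. Products spaced by one circle length support circularity. Sequence them and align each to its own precursor, looking for gained or lost bases. A bulk read may represent only one band of a doublet, so try excising and sequencing each.

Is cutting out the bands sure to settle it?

No, it is just the first thing to try. A nicked circle or carry-over from the neighbouring band gives the same junction, so matching reads don't prove two intact circles.

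If your designs give different junctions, map the new boundaries. If they match, report any shift as unexplained, with no detected change in the joining site.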